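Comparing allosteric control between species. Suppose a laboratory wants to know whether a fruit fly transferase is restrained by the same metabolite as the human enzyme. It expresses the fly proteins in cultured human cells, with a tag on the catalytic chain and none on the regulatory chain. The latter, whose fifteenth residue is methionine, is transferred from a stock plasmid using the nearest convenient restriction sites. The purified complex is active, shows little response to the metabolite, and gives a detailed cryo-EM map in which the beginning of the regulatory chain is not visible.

It is tempting to infer that the fly enzyme is unregulated and its terminus flexible. Both observations, however, would also follow if the terminus were absent. Restriction transfer often brings along a few bases before the start codon, and these can make a shortened chain the dominant product even though the coding region is flawless. Purification through the partner recovers any form that assembles. The risk is lower when a protein is purified by its own N-terminal tag, which selects for that end.

Begin by finding each early in-frame methionine. The mass lost by starting at position n is approximately (n − 1) × 0.11 kDa, here about 1.5 kDa.

Next, remove the inherited bases, and make this routine practice. Choose another site, or design a forward primer with just a clamp, a cloning site, a Kozak element and the first codons. Do not add an N-terminal tag or alter the second residue, because even the alanine commonly introduced during Kozak optimization can impair regulation.

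Prepare a second construct that starts intentionally at the internal methionine. Sequence both from the promoter through the downstream junction, then run the purified complexes side by side on a gel able to resolve 1–2 kDa. The intact chain should give one band, above the deletion. Two bands, or one level with the deletion, suggest truncation, however strong the staining. Mass spectrometry or N-terminal sequencing resolves doubtful cases.

Finally, determine specific activity and metabolite dose response for the free enzyme and both complexes. If the presumed intact complex resembles both controls, examine the construct before claiming a species difference or collecting more images. A map cannot decide the matter, since an intact terminus may also be unresolved, for example when a mutation weakens ligand binding.

The supporting evidence is modest, and downstream initiation remains an inference. Many leaders do no harm, and length alone is not an established cause. Removal is inexpensive, and the deletion control lets each laboratory test its own protein.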